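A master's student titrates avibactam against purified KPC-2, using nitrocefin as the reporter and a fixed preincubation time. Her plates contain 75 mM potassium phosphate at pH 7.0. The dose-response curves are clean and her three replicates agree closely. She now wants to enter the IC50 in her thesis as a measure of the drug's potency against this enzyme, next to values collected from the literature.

Any rate measured with KPC-2 in phosphate comes from an enzyme already facing a competitive inhibitor, because phosphate binds it with a Ki of roughly 7 mM.

**Question 1. Do her consistent replicates establish the drug's potency?**

They establish only precision. Phosphate occupies much of the enzyme in every well, so she should expect an IC50 inflated severalfold despite normal-looking curves.

**Question 2. How should she repeat the assay?**

She should use 10 mM HEPES, 150 mM NaCl and 0.1 mg/mL BSA at pH 7.0, with less than 0.5 mM phosphate from stocks. Her original IC50 is an apparent value, comparable only with assays matching in buffer, concentration, salt and timing.

**Question 3. How can she show that a buffer competes?**

She should record nitrocefin saturation curves at several buffer concentrations from 10 to 100 mM, holding pH constant and equalizing ionic strength with NaCl. A global fit to v = Vmax[S]/(Km(1 + [B]/Ki) + [S]), with [B] the buffer concentration, estimates Ki. If Km rises while kcat holds steady, the buffer competes.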